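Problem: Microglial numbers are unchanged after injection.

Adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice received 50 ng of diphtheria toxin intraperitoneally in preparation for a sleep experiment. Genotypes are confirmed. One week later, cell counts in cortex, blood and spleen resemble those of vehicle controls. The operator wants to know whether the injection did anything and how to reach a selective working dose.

Collect lung 24 hours after giving the same dose to fresh animals. Its interstitial macrophages express both drivers and respond to roughly tenfold less toxin than microglia. They recover in about a week, so your injection may have depleted them unnoticed. Simply increasing the dose would carry that loss into the sleep experiment.

Gate live CD45-positive cells, exclude F4/80-positive, CD11c-high alveolar macrophages, and count low-side-scatter cells positive for CD11b, F4/80 and CD64. Use absolute numbers. Check organ-wide expression data for other tissues sharing both drivers, and collect those too.

Next, titrate with single injections of 0, 50, about 150 and 500 ng per mouse, including toxin-treated littermates that lack the receptor. Pair brain and peripheral harvests on days 1, 3 and 7 and on recording days. Go higher only if microglial loss is inadequate, as it may be even at 500 ng.

If every effective dose also hits lung, retain a low-dose comparison group with confirmed lung loss and preserved microglia throughout recording. Recheck the approximate thresholds with each toxin lot.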